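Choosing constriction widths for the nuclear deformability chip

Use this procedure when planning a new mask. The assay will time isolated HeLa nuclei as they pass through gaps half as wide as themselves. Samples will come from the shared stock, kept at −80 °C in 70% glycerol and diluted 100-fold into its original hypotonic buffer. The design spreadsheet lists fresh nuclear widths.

1. Measure the stock before using the spreadsheet. On glass, recently diluted stock nuclei are about a quarter narrower and a third shorter than fresh ones, so your gaps could squeeze them too little. Their size in suspension still needs checking.
2. Prepare fresh, glycerol-only and glycerol-frozen portions from one isolation. This separates the medium's effect from that of freezing.
3. Take about 20 brightfield widths per portion, suspended in the running buffer, at five minutes and at one to two hours. Buffer composition affects stored nuclei, and the later reading reveals any recovery.
4. Keep the spreadsheet values if the portions agree. If they converge, equilibrate that long before loading.
5. If the difference persists, draft gaps at 0.5 × 0.74 × fresh width. The 0.74 is only a starting estimate, unproven in chip design. Try another medium if glycerol alone reduces width.
6. Give all compared samples one storage history and buffer, because size affects passage. Finalise the mask at half the width measured under those conditions.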